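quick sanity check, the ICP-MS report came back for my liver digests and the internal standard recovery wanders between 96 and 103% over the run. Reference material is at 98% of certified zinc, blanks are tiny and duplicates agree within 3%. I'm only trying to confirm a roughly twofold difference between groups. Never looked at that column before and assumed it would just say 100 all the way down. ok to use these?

Yes, use them. Internal standard recovery of 96 to 103% is excellent, and typical acceptance limits are around 80 to 120%. That column never sits at exactly 100, because sample delivery and the plasma fluctuate slightly. The internal standard tracks those changes so the software can correct for them, and your reported concentrations will normally include that correction already.

Your reference material, blanks and duplicates all look good too, and a few percent of analytical variation is negligible against a twofold difference. If the report gives concentrations in the digest, convert to µg zinc per gram of liver using your digest volume, dilution and tissue weight, then run your group comparison.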